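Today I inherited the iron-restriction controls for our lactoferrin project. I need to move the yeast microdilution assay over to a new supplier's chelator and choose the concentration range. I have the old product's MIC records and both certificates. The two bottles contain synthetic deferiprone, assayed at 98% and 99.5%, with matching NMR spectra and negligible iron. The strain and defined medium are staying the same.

Can I expect equal potency from equal chelating capacity? I would hesitate if I were swapping the lactoferrin itself. Preparations of that protein can carry different amounts of antifungal fragments, which probably explains why similar iron capacity can conceal a potency gap of tenfold or more. That swap would call for gels and separate comparisons of source and iron status.

What I have here is deferiprone, one defined small molecule in both bottles. It has no protein chain to be cut into active peptides, and the certificates agree on identity and iron content. A routine purity correction is enough.

I will calculate the mass as target molarity × volume × molar mass / assay fraction. For every 100 mg of the old material, that means about 98.5 mg of the new. I will centre the usual twofold series on the historical MIC and run the old stock alongside as our normal changeover check. I expect agreement within one dilution, and if I get it I will adopt the new bottle.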